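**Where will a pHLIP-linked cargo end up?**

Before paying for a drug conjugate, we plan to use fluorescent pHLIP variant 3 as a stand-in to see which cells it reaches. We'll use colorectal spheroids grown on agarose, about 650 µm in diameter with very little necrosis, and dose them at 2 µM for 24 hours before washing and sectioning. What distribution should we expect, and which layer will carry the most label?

**Best answer**

Two things vary in opposite directions in your system: ease of access falls toward the middle, while the conditions for binding improve. With opposed gradients, access alone can't tell you the winner. Given a long exposure, even inefficient binding can build a large deposit, provided that the bound material stays put.

Your outer cells get plenty of peptide but have little acidity to drive it into their membranes. The inner cells are harder to reach and more acidic. Predicting from diffusion would rank them backward, and you might reject the carrier for missing the cells it labels best.

Expect the core to carry by far the strongest signal. The outer 50 µm should be moderately bright, apparently from adsorption, with a darker band at about 50-100 µm. The likely explanation for the bright center is a day's retention of inserted peptide. The evidence comes from one colorectal line, so locate the boundaries in yours.

Cut 5 µm sections through the equator, since glancing ones can miss the core, and profile them in 20 µm bins. Run non-inserting K-pHLIP in parallel, and count as acid-targeted only the inner signal that this control lacks.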